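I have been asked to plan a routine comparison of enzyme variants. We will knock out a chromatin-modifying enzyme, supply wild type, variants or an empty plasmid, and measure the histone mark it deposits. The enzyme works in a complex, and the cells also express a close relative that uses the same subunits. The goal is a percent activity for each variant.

My zero must share the variants' background. The relative might increase in the knockout and retreat when any assembling enzyme returns, even an inactive one. Subtracting the empty-plasmid signal would then remove too much, especially for weak variants.

I will therefore include a catalytically dead rescue, verify matched expression and assembly throughout, and report 100 × (variant − dead)/(wild type − dead) per replicate. How widely such compensation occurs is uncertain, so I will also blot the relative and check whether the empty plasmid really scores above zero.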